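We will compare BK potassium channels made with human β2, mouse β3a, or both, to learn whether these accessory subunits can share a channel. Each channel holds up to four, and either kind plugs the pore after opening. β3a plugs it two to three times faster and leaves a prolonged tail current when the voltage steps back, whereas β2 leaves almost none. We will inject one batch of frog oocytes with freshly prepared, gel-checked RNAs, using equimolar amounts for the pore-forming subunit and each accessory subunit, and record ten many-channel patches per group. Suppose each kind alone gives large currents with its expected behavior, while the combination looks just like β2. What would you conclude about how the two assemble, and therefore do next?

The tempting reading is that the subunits refuse to share a channel, but consider what that would produce. A patch containing separate β2 and β3a channels would sum their currents, so the β3a population would still contribute prolonged tails. Segregation alone cannot explain a pure β2 appearance.

Could β2 instead mask β3a within shared channels? If the plugs compete independently, each wins in proportion to its number and speed. With two of each, β3a should win about 67 to 75 percent of the time. Even one β3a against three β2 should win 40 to 50 percent of the time. Mixed channels should therefore show obvious tails, which suggests that your channels contain very little functional β3a.

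Sampling is an unlikely explanation, since ten patches cover many channels, and degraded RNA or poor oocytes would not fit β3a working alone. But equal RNA need not give equal protein. Each subunit must be translated, fold, escape degradation, join the pore-forming subunit and reach the surface, and these two may differ at every stage. Alone, a scarce or weakly binding β3a has no rival, and one copy per channel is enough to plug it. Large currents mainly show that the pore-forming subunit is plentiful. Together, there are two accessory RNAs for every pore-forming RNA, so an efficient β2 could take nearly every site. With a hundredfold effective advantage, only about four percent of channels would contain any β3a, even with completely free mixing.

I would conclude nothing yet about whether they can share a channel. I am fairly confident that β2 is crowding β3a out, although these data cannot say at which stage. Next, hold the other RNAs constant and dilute β2 over a wide range until both behaviors appear. At that ratio, record patches containing just one channel. If the same channel gives β3a tails on some inactivated sweeps and β2 behavior on others, unlike either subunit alone, they share it.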